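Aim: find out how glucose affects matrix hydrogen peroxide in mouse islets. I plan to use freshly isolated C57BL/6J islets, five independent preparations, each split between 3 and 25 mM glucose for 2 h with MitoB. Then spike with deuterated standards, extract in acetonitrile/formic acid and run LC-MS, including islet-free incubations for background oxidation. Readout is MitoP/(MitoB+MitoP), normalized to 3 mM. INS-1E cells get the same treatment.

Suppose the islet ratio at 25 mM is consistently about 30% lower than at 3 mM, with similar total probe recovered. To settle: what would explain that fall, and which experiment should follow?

Following the probe inward, MitoB first accumulates according to the plasma and mitochondrial membrane potentials, both of which glucose changes. Taking a ratio largely corrects for loading, and similar total recovery from washed islets argues against a large uptake difference. Some MitoP can leak back out, however, and to explain your result, high glucose would have to remove about 30% more of it without noticeably changing total probe. That is unlikely for two such similar cations, though assaying the medium would check it. Your standards and blanks cover extraction losses and background oxidation.

Within the matrix, MitoB reacts with the peroxide anion, so conversion depends on pH. An acidification of roughly 0.15 units could mimic your fall, but glucose tends to alkalinize the beta-cell matrix, which would mask a decrease instead.

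The peroxide available to the probe is whatever escapes the NADPH-dependent removal systems, and C57BL/6J mice lack functional NNT, one source of that NADPH. This could alter the size of the response relative to other strains. However, both glucose groups share the defect, and isocitrate dehydrogenase 2 and other routes can still supply NADPH. The deletion excludes NNT as your mechanism without making the fall an artefact. Agreement in rat-derived INS-1E cells would further argue against a strain peculiarity.

The likeliest reading is therefore a real decrease in matrix peroxide, averaged over two hours, at 25 mM glucose. Glucose could increase NADPH-supported removal, reduce superoxide formation as respiration speeds up, or both, and MitoB cannot separate these. Next, I would step glucose in islets expressing matrix-targeted HyPer7, confirming the fall independently and measuring recovery from a small peroxide pulse, with and without auranofin. Faster clearance at high glucose, with the resting difference shrinking under inhibition, would favour removal. Unchanged clearance with a lower resting signal would favour reduced production.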